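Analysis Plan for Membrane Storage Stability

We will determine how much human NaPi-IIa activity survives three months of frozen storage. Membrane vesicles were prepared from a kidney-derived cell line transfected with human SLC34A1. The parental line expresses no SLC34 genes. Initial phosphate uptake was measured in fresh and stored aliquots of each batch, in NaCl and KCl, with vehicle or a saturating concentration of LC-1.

LC-1 overstates NaPi-IIa activity when NaPi-IIb or NaPi-IIc also contributes, as in vesicles from human kidney tissue, because it inhibits all three. Such samples require a selective inhibitor, such as BAY-767, in parallel. Here NaPi-IIa is the only SLC34 transporter present, so LC-1 alone is sufficient.

We will subtract KCl uptake from NaCl uptake for each treatment and define NaPi-IIa activity as the vehicle value minus the LC-1 value, per milligram of protein. Retention will be calculated for each batch as 100 times stored activity divided by fresh activity.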